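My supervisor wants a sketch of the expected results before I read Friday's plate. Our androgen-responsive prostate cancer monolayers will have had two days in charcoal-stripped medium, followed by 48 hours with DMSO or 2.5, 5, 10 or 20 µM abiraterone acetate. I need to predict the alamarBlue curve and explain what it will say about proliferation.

A quick sketch of an inhibitor pulling the curve downward would probably get the direction wrong. I should draw fluorescence rising above vehicle, most clearly at 10 and 20 µM, with DNA and ATP unchanged or slightly lower. The drug seems to boost dye conversion per cell, which my cell-free controls cannot detect.

I will measure DNA in matched wells and base the proliferation verdict on that. With both readouts blank-corrected and scaled to stripped-serum DMSO, fluorescence divided by DNA will tell me how large the inflation is in our line.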